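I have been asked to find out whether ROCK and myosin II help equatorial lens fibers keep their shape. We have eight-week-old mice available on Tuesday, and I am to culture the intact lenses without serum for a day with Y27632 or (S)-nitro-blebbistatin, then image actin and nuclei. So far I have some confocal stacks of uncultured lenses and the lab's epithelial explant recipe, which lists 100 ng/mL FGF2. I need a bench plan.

I should put just 1 ng/mL FGF2 in every well. The explant recipe is meant to turn epithelium into fibers, whereas I only need to maintain an intact lens. FGF restrains Rac-dependent basal protrusions, and by 5–25 ng/mL the tips are already too smooth and tightly packed, which could hide a drug response. I cannot leave it out either, because the hexagons would deform and gain protrusions and stress fibers.

1. I will make M199 with 0.1% BSA, 2 mM L-glutamine, 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B. Each 10 mL gets 10 µL of 1 µg/mL FGF2, prepared in PBS with 0.1% BSA.
2. I will check where each drug becomes toxic in this medium and stay below that. Nitro-blebbistatin starts at 40 µM, because the customary 50 µM makes fibers look abnormal. Y27632 starts at 50 µM, because 100 µM does the same. Controls get matched solvent, with any DMSO at 0.2% or less.
3. The lenses will spend 24 hours at 37°C in 5% CO₂. I will fix a few extras straight after dissection.
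4. Fixation is in 10% neutral buffered formalin for three hours to overnight. Phalloidin and Hoechst follow, overnight at room temperature in PBS with 1% Triton X-100.
5. I will line up vehicle and fresh images at the fulcrum, expecting smooth hexagons on the youngest fibers and posterior lamellipodia on slightly older ones. Spiky hexagons with stress fibers suggest too little active FGF2. Squeezed tips and lost lamellipodia suggest excess.
6. Once the controls pass, I will check optical sections for shorter fibers and apically shifted nuclei, which show that the inhibitors acted.

These doses rest on limited, mostly qualitative evidence, and even 1 ng/mL may trim normal lamellipodia. If our batch gives a mismatch, I will try 0, 0.5, 1 and 5 ng/mL and keep whichever looks most like fresh tissue.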